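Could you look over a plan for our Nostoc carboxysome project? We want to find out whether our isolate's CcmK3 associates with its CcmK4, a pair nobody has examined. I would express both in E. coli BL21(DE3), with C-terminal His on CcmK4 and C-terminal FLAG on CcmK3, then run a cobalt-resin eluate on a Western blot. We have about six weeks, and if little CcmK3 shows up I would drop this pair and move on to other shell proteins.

Don't drop the pair on that one construct. In the Synechocystis counterparts, your layout reduces both bait yield and partner signal even though the proteins form mixed hexamers. Moving His to the N-terminus of CcmK4, with FLAG left at the C-terminus of CcmK3, gives an intense band there. Your isolate may have different preferences, but that second version is worth cloning now.

Confirm that your CcmK4 is soluble, and co-express its His and FLAG forms as a benchmark. Beside it, run the total, soluble and eluted protein from each design, staining one gel and blotting another. Also prepare an eluate from cells that made the two proteins separately and were pooled just before lysis.

Where CcmK4 is sparse or broken up, see whether the other His position rescues it before reading the blot. Where CcmK4 is plentiful and CcmK3 faint, try N-terminal FLAG. Continue with any design that yields intact CcmK4 and a clear band specific to co-expression. If the band stays weak at both FLAG positions despite good bait and a strong benchmark, report little association in this assay and move on.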